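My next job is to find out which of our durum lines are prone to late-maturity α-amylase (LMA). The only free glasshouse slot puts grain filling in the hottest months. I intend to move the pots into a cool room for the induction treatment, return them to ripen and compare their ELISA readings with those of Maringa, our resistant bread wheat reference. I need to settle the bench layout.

My weak point is assuming that Maringa will stay low. Summer shocks can turn it positive, along with Halberd and Chinese Spring, and can give higher readings and a different line order than winter shocks. That is established for bread wheat in one site's glasshouse. Findings vary among laboratories, and I can't assume durum behaves alike, but an elevated reference would flatter my lines whatever their species.

I'll make room for about four pots each of Maringa, Hartog, Janz and a susceptible semi-dwarf in every run, and shock only half their tillers. High readings in unshocked Maringa would send me looking for sprouting, other stress or assay background. If both Maringa and the susceptible stay low after shock, I'll repeat the run. If only the susceptible climbs, Maringa keeps its job.

If Maringa climbs too, shocked Hartog and Janz are my first candidates for a replacement cutoff, though that is unproven for durum. I'll score against them only when they sit near their unshocked values and the shocked susceptible is high.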